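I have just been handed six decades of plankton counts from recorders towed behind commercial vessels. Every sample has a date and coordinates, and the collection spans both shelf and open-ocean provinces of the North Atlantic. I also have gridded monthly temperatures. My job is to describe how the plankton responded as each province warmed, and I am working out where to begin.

My first instinct is to adjust for latitude and month, then read the year effect as a warming response. But routes sliding east or west into colder water could cancel or reverse the warming my samples experienced. Shelves may be fine, but I expect flat or cooling samples in the sub-Arctic and North Atlantic Drift. Evidence is limited, so in each province I will fit temperature = month effect + a × centered latitude + b × year twice, to the sampled cell-months and to the whole grid. Where b disagrees, I will describe only the sampled locations and withhold attribution to warming.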